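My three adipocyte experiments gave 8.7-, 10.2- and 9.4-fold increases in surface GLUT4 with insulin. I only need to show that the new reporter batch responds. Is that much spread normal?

Yes, that spread is normal, and your new batch clearly responds. The mean is 9.4-fold with a standard deviation of 0.75, giving a coefficient of variation of about 8%. That is tight for independent adipocyte experiments, where small differences in the low basal signal readily shift the ratio.

You don't need another run. Record the three values with the batch number, insulin dose and stimulation time, keep the raw basal and stimulated signals for comparison with future batches, and go ahead with your experiments.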